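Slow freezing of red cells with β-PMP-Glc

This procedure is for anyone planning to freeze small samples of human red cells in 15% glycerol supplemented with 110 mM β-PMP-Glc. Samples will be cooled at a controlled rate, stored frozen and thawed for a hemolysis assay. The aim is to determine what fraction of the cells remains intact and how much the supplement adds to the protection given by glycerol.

1. Allocate cells from one batch to supplemented tubes and glycerol-only controls, because baseline survival varies. Use 300 µL per tube.
2. Have the cooling bath ready, and stagger the mixing. Exposure must be equal, and a delay of 30 minutes reduces survival.
3. **Incubate every mixed tube for a timed 5–10 minutes at room temperature.** Although keeping cells cold seems safer, immediate freezing or up to 10 minutes on ice cancels the supplement's benefit and leaves only about a fifth intact.
4. Nucleate at −5°C and hold for five minutes, so that freezing starts alike in all tubes.
5. Lower the temperature by 1°C/min to −40 or −50°C, store at −80°C and thaw at 37°C. Treat controls identically, since cooling and warming both affect lysis.
6. Assay hemolysis and methemoglobin. The second assay matters because free para-methoxyphenol can leave intact cells heavily oxidized.
7. Subtract percent hemolysis from 100 to obtain survival, expecting about half with the supplement and a third without. Report the difference together with the incubation time.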